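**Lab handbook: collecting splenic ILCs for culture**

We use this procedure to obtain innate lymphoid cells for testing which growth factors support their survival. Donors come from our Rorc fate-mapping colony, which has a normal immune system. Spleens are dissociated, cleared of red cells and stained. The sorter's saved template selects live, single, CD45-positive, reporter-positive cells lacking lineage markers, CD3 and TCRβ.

1. Add CD5 in its own channel. Reporter-positive T cells can downregulate CD3 and TCRβ and make up most of the template's gate, but they retain CD5.
2. Set the CD5 cutoff with a fluorescence-minus-one control and the donor's T cells, because these show where negative and positive cells fall.
3. Collect only CD5-negative events from that gate, or you may be measuring T cell survival.
4. Save each donor's CD5 plot and positive fraction, because contamination varies and published estimates are too limited to substitute for your own.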